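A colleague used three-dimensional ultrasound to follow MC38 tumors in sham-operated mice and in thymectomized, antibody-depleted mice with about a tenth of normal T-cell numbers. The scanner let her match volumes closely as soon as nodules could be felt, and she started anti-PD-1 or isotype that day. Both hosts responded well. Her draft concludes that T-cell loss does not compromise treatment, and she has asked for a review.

The conclusion is too broad. A few functional T cells can control tiny MC38 tumors, however precisely you match volumes. Pilot anti-PD-1 against isotype in both hosts at several sizes, including 100–200 mm³, because laboratories disagree on whether larger tumors respond. If advanced tumors resist treatment even in shams, give every arm 12 Gy locally and intraperitoneal cisplatin at 4 mg/kg, starting antibody two days later. Shams may then benefit while depleted mice do not. Evidence for this is limited, so first confirm that your shams gain from the antibody.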